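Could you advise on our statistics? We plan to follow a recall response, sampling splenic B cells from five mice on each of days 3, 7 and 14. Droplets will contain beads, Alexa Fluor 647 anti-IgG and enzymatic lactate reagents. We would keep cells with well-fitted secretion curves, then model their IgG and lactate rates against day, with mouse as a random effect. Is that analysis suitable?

The model is reasonable, but I'd examine the filter feeding it. When cells can spoil their own measurement, a quality rule selects on biology, and a changing selection can imitate a time course.

Your droplets allow exactly that. In the presence of lactate reagents, many live B cells destroy Alexa Fluor 647 fluorescence, probably oxidatively, so their secretion can't be measured. The share changes with immunization and timing. Removing them shifts the sample toward lower lactate and, less certainly, higher IgG. Your worst-affected day could show a false metabolic dip, however many mice you use.

Split every spleen between complete and kit-free droplets, and image at ten-minute intervals. Before fitting curves, find each occupied droplet's largest percentage fall from its starting whole-droplet intensity, because bead ratios can mask it. Flag values beyond the kit-free median plus three standard deviations. Report that fraction by mouse and day, and enter their IgG as unmeasurable, never zero. Compare unflagged cells with the kit-free sample, and if fading is common, fit your IgG time course to the kit-free data.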